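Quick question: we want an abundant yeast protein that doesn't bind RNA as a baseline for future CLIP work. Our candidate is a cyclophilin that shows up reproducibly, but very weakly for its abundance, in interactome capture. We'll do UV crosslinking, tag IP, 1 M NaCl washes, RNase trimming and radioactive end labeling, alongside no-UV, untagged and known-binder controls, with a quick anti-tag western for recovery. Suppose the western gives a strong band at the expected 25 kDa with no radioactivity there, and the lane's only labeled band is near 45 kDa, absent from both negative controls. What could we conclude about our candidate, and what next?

The western and the autoradiograph report on different populations. A quick western shows where most of the protein runs, while end labeling can detect a tiny crosslinked fraction. With the known binder working, a strong unlabeled band at 25 kDa would suggest that the predominant form of the cyclophilin crosslinks poorly to RNA.

The 45 kDa band still needs an owner. Its dependence on UV argues against direct labeling of a protein by a contaminating kinase, and its absence from the untagged sample argues against ordinary bead background. An associated RNA-binding protein is plausible, since some complexes survive 1 M salt. It would be tempting to settle on that and clear the candidate.

But the band could also contain the cyclophilin itself. A well-trimmed RNA remnant adds only a few kilodaltons, whereas a protected fragment of roughly 60 nucleotides could add twenty. A SUMO-modified or ubiquitinated form, or a crosslinked dimer, could also run near there. Any of these might be too scarce for a quick western, so seeing no tag signal at 45 kDa would not exclude them. A small RNA-binding subpopulation would also explain why interactome capture finds this abundant protein reproducibly but weakly. I therefore couldn't call it either a nonbinder or a binder from this result.

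What separates the readings is whether the label is covalently attached to the tagged protein. Mass spectrometry of that gel region could list the proteins present without telling me which carries the RNA, so I would go to a denaturing purification. I would heat the crosslinked lysate in SDS, dilute it and repeat the IP with the same controls, using the western to compare recovery.

If the labeled band persists, the cyclophilin is very likely part of the crosslinked species, and I would choose another baseline. If it disappears while candidate recovery and the known binder's signal hold up, I would attribute it to a partner and adopt the cyclophilin as a baseline under those denaturing conditions.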